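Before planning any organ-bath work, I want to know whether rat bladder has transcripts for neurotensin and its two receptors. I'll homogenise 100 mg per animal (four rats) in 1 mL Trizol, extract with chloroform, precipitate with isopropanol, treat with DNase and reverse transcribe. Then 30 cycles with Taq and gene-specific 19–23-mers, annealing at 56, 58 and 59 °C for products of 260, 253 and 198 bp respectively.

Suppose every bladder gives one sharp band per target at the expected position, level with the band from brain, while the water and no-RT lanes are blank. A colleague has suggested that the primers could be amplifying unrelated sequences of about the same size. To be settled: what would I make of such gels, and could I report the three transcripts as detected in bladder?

The bands have been identified by size, and agarose cannot distinguish products that differ by only a few base pairs, so an unrelated amplicon is possible in principle. It would, however, need both primers to bind an unintended cDNA, facing each other and at almost exactly the predicted spacing, and then amplify well enough to give the only visible band. That is unlikely with gene-specific 19–23-mers annealed at 56–59 °C for 30 cycles. Mispriming usually gives extra bands, smears or products of the wrong length. Here, three separate primer pairs each give one product of the predicted size, level with that from brain, which expresses all three genes. The blank water and no-RT lanes also argue against reagent contamination and genomic DNA as the source.

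I would read these gels as positive and report that transcripts for neurotensin and both receptors were detected by RT-PCR in whole bladder from all four rats. That is a sound basis for planning the organ-bath experiments to test whether the tissue responds to neurotensin.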